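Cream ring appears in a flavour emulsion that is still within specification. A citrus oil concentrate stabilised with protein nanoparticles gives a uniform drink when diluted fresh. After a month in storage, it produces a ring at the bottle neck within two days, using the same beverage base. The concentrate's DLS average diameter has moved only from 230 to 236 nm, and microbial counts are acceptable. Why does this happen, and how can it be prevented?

Most likely, the concentrate has developed a few large droplets through Ostwald ripening, because citrus oil is soluble enough to migrate from small droplets to bigger ones. Once diluted, these rise quickly, and a tiny fraction of the oil makes a visible ring. The DLS average can stay within specification while the size distribution broadens. To check whether yours has, look for rising polydispersity and compare fresh and aged concentrate by analytical centrifugation, which separates droplets by size.

Protein-linked clusters are the next possibility, followed by coalescence. Put some ring material under a microscope, where separate large droplets suggest ripening or coalescence and bunches of small ones show flocculation.

For ripening, replace 10 to 20% of the citrus oil with a long-chain triglyceride, such as high-oleic sunflower oil, before homogenising, then check the flavour. If large droplets persist, try 50% more protein particles to limit coalescence. For clusters, keep the concentrate's pH well away from the protein's isoelectric point, reduce salts, or try a pectin coating.

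Should ringing continue, weight the oil with ester gum or sucrose acetate isobutyrate within local limits. Rehomogenising may rescue existing stock for prompt use.

Specify distribution width as well as the average. Add a ring test too, by diluting fresh and aged concentrate into the real base and standing the bottles upright for at least a week. Side lighting against black card reveals faint rings early.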